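Chemical modification of an ion channel's pore is used to learn which form of a reagent reaches a site. At high concentrations, though, losing nine-tenths of the active form may only halve the rate, probably because slow exposure of the site sets the pace. Diluting the reagent reveals the dependence.

Similarly, blocking β-catenin production in sea urchin embryos should reveal which genes require it. A block shortly after fertilization deforms the embryo but leaves skeleton genes active, because the first burst of protein suffices. In both cases, a small remainder of input sustains much of the output.

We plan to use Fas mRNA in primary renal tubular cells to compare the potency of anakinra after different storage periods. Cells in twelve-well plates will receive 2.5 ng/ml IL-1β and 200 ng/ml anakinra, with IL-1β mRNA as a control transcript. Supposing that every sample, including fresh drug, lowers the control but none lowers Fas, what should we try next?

This assay also looks for a loss from one generous starting dose. IL-1β is the abundant reagent, the control transcript is the visibly deformed embryo, and Fas resembles the skeleton genes. The mechanisms differ, and as with the channel, the adjustment needed is concentration.

Fas is nearly maximal at about a seventieth of this challenge. Unless over roughly 98% of ligand activity is removed, it will probably stay there, making good and degraded drug look equally useless.

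Genes served by the same receptor can have very different saturation points, so even tenfold suppression of the control cannot validate a dose for Fas. Whether more anakinra will suffice must be tested.

1. Dilute IL-1β until Fas reaches baseline, measuring both transcripts at the planned harvest time.
2. Adopt the lowest challenge that fully induces Fas.
3. Titrate fresh anakinra against it, checking viability.
4. Compare stored samples across that range only if fresh drug returns Fas itself near baseline.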